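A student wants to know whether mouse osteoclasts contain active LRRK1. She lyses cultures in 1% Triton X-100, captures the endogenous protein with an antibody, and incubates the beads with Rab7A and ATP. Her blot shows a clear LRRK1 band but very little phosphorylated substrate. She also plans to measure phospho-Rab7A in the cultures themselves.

**Does this show that osteoclast LRRK1 is mostly inactive?**

No. Triton can leave immunoprecipitated LRRK1 weakly active even when recovery is normal.

**What should she do next?**

She should lyse fresh cultures in 0.3% CHAPS or 1% digitonin and wash without Triton. Because the benefit is unconfirmed in osteoclasts, she should compare (phospho-Rab7A / total Rab7A) / LRRK1 signal against matched Triton samples and recombinant enzyme.

**Should her direct lysate blots change too?**

No. Triton suits those blots, which need no working enzyme, and it extracts about twice as much Rab7A.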